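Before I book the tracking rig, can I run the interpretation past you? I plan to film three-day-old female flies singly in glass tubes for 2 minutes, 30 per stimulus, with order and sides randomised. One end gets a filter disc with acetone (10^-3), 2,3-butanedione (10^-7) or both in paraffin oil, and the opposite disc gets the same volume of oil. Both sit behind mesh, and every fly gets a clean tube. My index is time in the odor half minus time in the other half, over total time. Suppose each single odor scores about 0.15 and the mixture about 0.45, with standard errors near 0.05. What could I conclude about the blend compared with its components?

Let me start with what zero means on your index. Could the flies be responding to the paraffin oil? That would shift the score if only one end had it, but both discs carry the same volume, and the mesh prevents contact. Any pull or push from the oil is balanced, and it is the same for all three stimuli. With sides randomised and clean tubes, I'm happy to read positive scores as attraction to the odor.

An index of 0.15 means about 57.5% of the time in the odor half, and 0.45 means 72.5%. Each single odor is about three standard errors above zero, so both look weakly attractive. The blend beats each by 0.30, and the standard error of that difference is roughly 0.07. That's about four standard errors, which is convincing.

Does it also beat their sum? Adding the singles predicts 0.30, leaving an excess of 0.15. That comparison involves all three estimates, so its standard error is roughly 0.09, and the 95% interval runs from about −0.02 to 0.32. Simple addition is still compatible with those numbers.

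So you could conclude that, at these dilutions, the blend is clearly more attractive than either component alone, with about three times the preference index. The data would hint at a more-than-additive effect without establishing it.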